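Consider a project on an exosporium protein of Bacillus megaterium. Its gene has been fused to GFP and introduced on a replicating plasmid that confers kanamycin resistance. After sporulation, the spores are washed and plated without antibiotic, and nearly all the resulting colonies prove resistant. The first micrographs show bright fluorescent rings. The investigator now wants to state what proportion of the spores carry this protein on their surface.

The resistance test cannot supply that proportion. It shows that viable spores carried the marker, whereas fluorescence also requires the mother cell to make the fusion, and the protein to mature, assemble and remain attached. A plasmid strain can leave many spores dark even when retention exceeds 99%. The cause is unsettled, so no segregation calculation can correct the estimate.

When proportions matter, integrate the fusion in single copy at a neutral chromosomal locus, keeping its native promoter and ribosome binding site. Expect dimmer but more consistent labeling, roughly nine spores in ten or better.

Then measure it. Select a few hundred spores in brightfield before viewing their fluorescence, and score them against an untagged control. With n spores scored, report p = fluorescent spores / n and the standard error sqrt(p(1 − p)/n). Repeat with independent preparations, and describe patterns among labeled spores separately.

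These expectations rest on exosporium proteins in one species, and the size of the plasmid effect is poorly known. Count both strains to establish it in your own system.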